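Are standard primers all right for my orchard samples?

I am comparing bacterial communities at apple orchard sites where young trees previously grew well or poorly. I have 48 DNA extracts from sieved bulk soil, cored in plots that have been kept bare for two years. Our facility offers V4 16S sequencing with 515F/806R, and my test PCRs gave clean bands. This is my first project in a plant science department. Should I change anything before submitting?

Go ahead with the facility's standard protocol.

The time to change it is when an extract is overwhelmingly plant DNA, as it would be from surface-sterilized apple roots or wood. General primers also copy chloroplast and mitochondrial rRNA genes, which can then crowd out the bacteria. For that material, you would sequence a few samples using 799F/1193R, which discriminates against chloroplasts, and remove the longer mitochondrial product on a gel. If plenty of apple reads survived, you would add blocking oligos to the first PCR, each matched to a persisting organelle and capped with a 3′ C3 spacer. Experience with this differs among labs, so test it yourself if you ever move on to tissue.

Your extracts, however, come from sieved soil in long-bare plots. Plant DNA will be a minor component, and blockers would add expense with almost nothing to suppress. Submit all 48 under one protocol with an extraction blank. Filter out stray organelle reads during routine classification, see that your rarefaction curves level off, and compare your sites.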